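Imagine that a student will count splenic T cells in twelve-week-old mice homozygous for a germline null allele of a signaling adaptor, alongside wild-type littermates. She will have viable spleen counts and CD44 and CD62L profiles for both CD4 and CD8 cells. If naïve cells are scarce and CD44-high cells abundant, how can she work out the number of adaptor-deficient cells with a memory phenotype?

A spleen with T live cells, of which a fraction p falls in a CD44-high T cell gate, contains T × p such cells. If a fraction u of these carries an intact gene, the mutant count is M = T × p × (1 − u).

In CD4-Cre knockouts, cells that escape recombination can make u large. Her mice inherit the null allele in every cell, so u = 0 and M = T × p.

She should calculate that product for each lineage and compare it directly with the littermate counts.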